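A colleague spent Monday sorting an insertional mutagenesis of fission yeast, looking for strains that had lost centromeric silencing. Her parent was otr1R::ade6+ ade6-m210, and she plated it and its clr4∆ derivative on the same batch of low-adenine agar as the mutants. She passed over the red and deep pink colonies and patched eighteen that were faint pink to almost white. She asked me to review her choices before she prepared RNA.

A hasty review would wrongly send her back for pinker colonies. That advice applies with ade6-DN/N, where clr4∆ is distinctly pink and whiter colonies can reflect chaperone, transcription or pigment defects. Her parent carries ade6-m210, in which complete heterochromatin loss itself looks faint pink to nearly white. Her picks are therefore the right ones, and she should prepare RNA as planned, since color only enriches for hits. Shades have not been consistent across laboratories, so she should first confirm that her patches resemble the clr4∆ she plated.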